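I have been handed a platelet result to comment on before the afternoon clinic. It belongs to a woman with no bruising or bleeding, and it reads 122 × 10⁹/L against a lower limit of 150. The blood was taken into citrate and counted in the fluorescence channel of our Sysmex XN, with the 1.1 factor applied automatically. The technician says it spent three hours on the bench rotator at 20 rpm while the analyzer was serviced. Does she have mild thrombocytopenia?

The usual first move would be to assume a citrate loss of about 15%, which gives 144 and leaves her low. But that is what I would expect from three hours in a rack. Her tube kept turning, and even slow rotation clumps enough platelets to roughly double the loss. I need to allow about 30%, and I cannot rely on fluorescence to count the platelets inside those clumps.

Dilution is already covered, so I only divide by the fraction remaining: 122 / 0.70 ≈ 174. Her count is probably normal. A smear reported as negative would not change my mind, since a rule requiring five platelets per clump overlooks smaller groups.

I will report 122, describe the handling, and give 174 as a rough estimate. The factor has a narrow evidence base and may fit her poorly, so I want a redraw counted straight away.

I will ask for EDTA, which rotation scarcely affects. If she clumps in EDTA and a wait is unavoidable, I will use magnesium sulfate kept upright and still. Three hours on that rotator would cost it about a third too.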